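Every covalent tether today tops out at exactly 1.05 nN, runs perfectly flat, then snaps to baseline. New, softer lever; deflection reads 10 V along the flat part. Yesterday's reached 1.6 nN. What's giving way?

Nothing is giving way at 1.05 nN. Your deflection signal is saturating at its 10 V limit. The lever keeps bending and the force keeps rising during the flat part, until the tether breaks at a force you can't record. A softer lever generally gives more volts per nanonewton, so it hits the ceiling sooner, and today's tethers may be just as strong as yesterday's.

To confirm, multiply your spring constant by the deflection sensitivity and by the voltage span from baseline to 10 V. You should get 1.05 nN. The flat part should also be quieter than the baseline, and pressing on bare glass should clip similarly in the opposite direction, though use a spare tip for that.

The simplest fix is to return to yesterday's lever type, or one at least two to three times stiffer than today's, aiming for about 3 nN of range. To keep this lever, offset the photodiode so the baseline sits near the opposite end. Starting at minus 7 V instead of zero would give about 1.8 nN, which is only just enough. Leave room for the contact trigger, make it relative to the baseline, and check linearity on a hard surface, because the response degrades away from the centre. If your instrument has a lower deflection gain setting, that also works. Recalibrate the sensitivity after either change.

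In today's data, events below the ceiling are still usable, but the clipped ruptures only tell you that the force exceeded 1.05 nN. Count them as lower bounds, since dropping them or entering them at face value biases the histogram. You can roughly estimate each rupture by extending the polymer fit to the piezo position at the snap, allowing for lever bending, but any unfolding hidden in the flat part would spoil that, so remeasure for anything you plan to report.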